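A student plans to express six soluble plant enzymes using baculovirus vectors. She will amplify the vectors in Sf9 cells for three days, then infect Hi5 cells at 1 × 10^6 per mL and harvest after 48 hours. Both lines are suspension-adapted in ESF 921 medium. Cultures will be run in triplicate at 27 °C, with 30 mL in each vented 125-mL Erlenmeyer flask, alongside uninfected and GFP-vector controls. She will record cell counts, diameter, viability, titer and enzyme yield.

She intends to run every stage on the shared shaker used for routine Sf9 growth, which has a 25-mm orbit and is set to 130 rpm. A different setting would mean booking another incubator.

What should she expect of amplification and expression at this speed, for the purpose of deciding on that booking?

Shaking has to keep the cells suspended and replace oxygen as fast as they use it. With 30 mL in a vented 125-mL flask, the vessel is about a quarter full, and a 25-mm orbit at 130 rpm sweeps the liquid around the wall in a continually renewed film. That gives good gas exchange, and routine Sf9 growth on this shaker suggests that mixing is adequate.

Would faster shaking give more enzyme? It would help only if oxygen or mixing were limiting. Once dissolved oxygen is comfortably above what respiration needs, supplying it faster does not make cells produce more virus or protein. We should therefore ask whether infection could push demand past supply. Infected cells do respire faster for a time, and Hi5 cells generally use more oxygen than Sf9 cells. But she infects at only one million per mL, and division stops as infection takes hold. Even if they double once, they will remain well below the densities such flasks normally support.

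The three-day amplification allows more growth, because at a low virus input many Sf9 cells divide before the virus reaches them. Still, from an ordinary seeding density they should stay within the range this shaker already handles.

We can also ask whether she ought to shake more slowly, since infected cells swell and become fragile. Much of the mechanical damage in cell culture comes from bursting bubbles, and a smoothly swirling flask makes few. ESF 921 is also formulated to protect cells in suspension. Slowing down could encourage Hi5 cells to settle and clump. Some fall in viability late in infection is expected from the virus itself, so that alone would not implicate the shaker. Likewise, a poor yield of one enzyme alongside strong GFP expression would point toward that construct or its virus stock.

She should expect normal amplification and expression, with cells enlarging and growth stalling after infection, although the six enzymes may differ widely in yield. We can be quite confident that speed will not be the limitation. She should use the shared shaker at 130 rpm and skip the booking.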